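A hasty reader of a sorting plot would dismiss B cells lacking the marker GL7 as having unmutated antibody genes. Yet in immunised mouse spleen, one mutated population has little GL7, probably because cells lose it while becoming antibody secretors. Requiring the marker skews the collection toward earlier stages.

Similarly, biochemists often accept two proteins as partners only if capturing either brings down the other. Real partners in membrane complexes can pass in just one direction, possibly because a capture tag is buried. Both rules demand something that only some true cases possess.

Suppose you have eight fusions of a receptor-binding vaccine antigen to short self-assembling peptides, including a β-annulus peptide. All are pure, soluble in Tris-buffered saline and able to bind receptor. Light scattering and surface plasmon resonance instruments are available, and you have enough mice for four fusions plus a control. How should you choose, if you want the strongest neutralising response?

Any shortlist needs a stand-in for success, and making it compulsory removes every success that lacks it. The tempting stand-in here is size.

| Wanted | Requirement | Lost |
|---|---|---|
| Mutated cells | GL7 | Later stages |
| Partners | Two-way capture | One-way partners |
| Strong immunogens | Detectable particles | Effective apparent monomers |

Your survivors would also make particles seem essential.

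A fusion that appears monomeric can still be far more immunogenic than unfused antigen, so set no minimum size. Inject each fusion and unfused antigen over immobilised receptor at 200 nM for two minutes, and follow dissociation for fifteen. Treat slower release as an unvalidated hint. Fill the four places using that hint, prior evidence of assembly and variety of peptide, include apparent monomers, and let neutralisation decide.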